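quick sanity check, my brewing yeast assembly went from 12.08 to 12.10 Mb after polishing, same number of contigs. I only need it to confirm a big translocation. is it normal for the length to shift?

Yes, that's normal. You gained 20 kb, or about 0.17%. Polishing corrects small insertions and deletions, and long-read drafts often grow slightly as bases missing from homopolymers are restored. An unchanged contig count is also expected, since polishers generally don't join or split contigs.

You can go straight on to confirming the translocation:

1. Align the assembly to S288C, assuming it's an ale strain, and view a dot plot in D-GENIES. Look for a contig that switches from one chromosome to another. For a lager strain, include S. eubayanus in the reference so you can distinguish the subgenomes.

2. Map your long reads back to the assembly with minimap2 and inspect the junction in IGV. You want multiple reads crossing it with a few kilobases of unique sequence on each side, especially if it lies in a Ty element, where both real rearrangements and misassemblies occur.

3. Map the reads to the reference and check both breakpoints for split alignments. Brewing strains are often polyploid, so a mixture of normal and rearranged reads can simply mean that only some copies carry it. That can also keep a real translocation out of the assembly.

Clear spanning reads are usually enough. For independent confirmation, PCR across the junction, using a strain without the translocation as a negative control.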